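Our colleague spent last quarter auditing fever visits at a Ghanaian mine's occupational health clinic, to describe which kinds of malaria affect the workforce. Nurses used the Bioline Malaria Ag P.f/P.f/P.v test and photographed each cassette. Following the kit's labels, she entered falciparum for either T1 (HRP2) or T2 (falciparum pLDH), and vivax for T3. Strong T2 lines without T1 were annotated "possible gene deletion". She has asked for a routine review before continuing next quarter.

The essential correction is to recode every T2-only result as "malaria positive, species unresolved". Despite its label, T2 appears to react with most P. malariae and P. ovale infections, while the other lines stay blank. Even a tentative falciparum entry hides those species and inflates both falciparum and suspected deletions.

She should handle valid tests in this order.

1. Record all three lines individually, using the photographs for past visits. From now on, collect a dried blood spot before treatment.
2. Count T2 alone towards overall malaria, but leave it out of falciparum totals until confirmed.
3. Enter T1, with or without T2, as falciparum, and T3 alone as vivax. Neither rules out coinfection, and a negative cassette can miss malariae or ovale.
4. Disregard line strength, which does not identify species.
5. Ensure unresolved cases receive prompt treatment under national guidelines, covering possible falciparum.
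6. Identify them by four-species PCR or expert microscopy. Pursue deletions only after PCR confirms falciparum, and recall workers with ovale for assessment for relapse prevention.
7. Where confirmation is impossible, present falciparum positivity both with and without T2-only results.

To judge the distortion, she can estimate falciparum's share of T2-only results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. Hypothetical counts of 400, 25 and 15, with d at 3%, give only about a quarter.

Those coefficients rest on thin evidence, especially for ovale, and results elsewhere are mixed. Cross-reaction may also be less common at low densities. She should tabulate patterns against PCR species and substitute her own rates. Specificity needs calculating for each non-target species, since a pooled figure can conceal failure against one. WHO panel scores based on falciparum and vivax cannot answer this question.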